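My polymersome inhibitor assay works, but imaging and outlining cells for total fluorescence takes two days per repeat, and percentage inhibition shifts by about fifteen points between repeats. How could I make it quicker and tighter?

Switch to flow cytometry in a 96-well format. You only need total fluorescence per cell, and flow gives you thousands of cells per well in an afternoon. The scatter may also come from the biology and handling, so tighten those at the same time.

1. Seed the same number of cells, within a narrow passage range, to reach about 70% confluence, since density changes uptake.
2. Use one polymersome batch, checked for aggregation by DLS, and single-use inhibitor aliquots. Make master mixes and keep serum and DMSO constant.
3. Choose a time when uptake is still rising linearly, often 30 to 60 minutes, and stagger additions so that exposures match.
4. Run triplicates, with vehicle, no-particle and 4°C controls each time, putting the cold control on a separate plate. Fill the edge wells with buffer.
5. Stop with three cold washes, trypsinise, and resuspend in cold buffer with 2% serum, 2 mM EDTA and a viability dye. Collect 5,000 to 10,000 live singlets at fixed settings.
6. Subtract the no-particle median from each sample's median, then calculate inhibition against that day's vehicle.

Run one repeat by both methods to confirm that they agree. If replicate wells disagree, look at pipetting and washing. If they agree but days differ, look at the cells and stocks. A short dose-response is also worthwhile, because a dose on the steep part of the curve magnifies small errors. Work near the plateau if viability allows.

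Without a cytometer, add nuclear and whole-cell stains and automate the outlining with Cellpose or CellProfiler, which you can try on your existing images today. For bright particles, reading lysates on a plate reader and normalising to protein is also quick, though you lose dead-cell exclusion.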